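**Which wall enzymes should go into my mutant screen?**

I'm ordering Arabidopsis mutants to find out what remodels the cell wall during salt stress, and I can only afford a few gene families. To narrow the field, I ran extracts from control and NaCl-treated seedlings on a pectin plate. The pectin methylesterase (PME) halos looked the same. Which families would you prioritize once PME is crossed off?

Most people would shortlist by extract activity, but that could wrongly eliminate PME. Salt appears to stimulate enzyme that is already there, and extraction strips away that ionic setting. Before ordering, re-extract with 500 mM KCl and no NaCl, then run equal portions of each extract on gels with and without 100 mM added NaCl. Also probe wall pectin from both seedling groups with the 2F4 antibody. If salt enlarges the halos and treated walls show more de-esterification, keep PME in your screen. These tests won't tell you which isoform to choose.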